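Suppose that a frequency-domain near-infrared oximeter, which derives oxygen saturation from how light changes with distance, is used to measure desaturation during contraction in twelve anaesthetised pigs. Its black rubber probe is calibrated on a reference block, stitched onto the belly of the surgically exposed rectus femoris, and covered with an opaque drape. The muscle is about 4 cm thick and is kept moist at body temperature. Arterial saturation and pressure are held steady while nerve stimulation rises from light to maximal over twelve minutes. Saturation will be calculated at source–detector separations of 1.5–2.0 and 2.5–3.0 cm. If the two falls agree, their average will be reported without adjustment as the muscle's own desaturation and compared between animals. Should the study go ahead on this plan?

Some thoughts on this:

Light leaving this probe enters muscle directly. Skin and fat, which ordinarily dilute the signal by different amounts in different subjects, are out of the path, so there is no overlying layer to correct for. That matters because agreement between two separations would not by itself exclude a bias they shared.

Could the light reach something beneath the muscle? Sampling depth is roughly half the separation or less, so even at 3 cm most of the signal comes from the upper 1.5 cm. With 4 cm of strongly absorbing muscle, very little will return from bone or neighbouring tissue. At the short end, 1.5 cm is around ten times the distance over which light loses its original direction in muscle, enough for the diffusion calculation to hold reasonably well. Light escaping at the surface meets black rubber, which absorbs it before it can skim to the detector, and the drape excludes room light.

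Contraction could shift the probe or change scattering. Stitching keeps it over the same tissue, using slopes across distance cancels coupling changes common to the channels, and the frequency-domain measurement estimates scattering instead of assuming it constant. I see little room there for a large false fall.

I also wonder whether the oxygen signal could reflect something besides the muscle's work. An exposed surface can cool or dry, but this one is kept warm and moist, and steady arterial saturation and pressure remove the main systemic explanations. Myoglobin contributes alongside haemoglobin, and strong contractions squeeze vessels, but both belong to the muscle's own oxygenation, which is the quantity being claimed. Both separations thus sample the same tissue, and if their falls agree, averaging them is sensible.

None of these concerns is large enough to change the design, and I am fairly confident that the unadjusted average will represent desaturation in the sampled muscle and be comparable between pigs. The study should proceed on this plan.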